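Subtracting urine from fluid drunk is supposed to tell exercise physiologists how well a drink rehydrates. Yet the remainder includes water sitting unabsorbed in the bowel. Concentrated milk drinks can leave more there, and so earn a better score than they deserve.

Following a drug's disappearance from microsomes is supposed to measure metabolism. Some drug also vanishes without being metabolized, possibly by sticking to surfaces, and this loss differs between preparations for unknown reasons. Both methods hide an unwanted term that changes across the very comparison being made.

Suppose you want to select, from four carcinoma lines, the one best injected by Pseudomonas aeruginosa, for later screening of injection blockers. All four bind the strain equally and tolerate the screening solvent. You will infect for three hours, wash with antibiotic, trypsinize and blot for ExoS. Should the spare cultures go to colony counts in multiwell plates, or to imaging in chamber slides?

Picking the largest total favors any candidate with a large hidden term. In your blot, that term is ExoS from bacteria inside the cells, which survives digestion along with the injected protein. Like bowel water or unmetabolized drug loss, it can differ for each candidate. Your winner might simply be the most avid engulfer, and the screen might then find uptake inhibitors.

We advise imaging. Equally binding lines can differ severalfold in internalization, and band strength can follow it, though the link is only correlative. Cell-associated colonies lump the populations together.

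For every line, match the blot's medium, dose and duration. Stain external bacteria, then fix, permeabilize and stain all bacteria in a second color. Score each population in roughly 150 cells per line across independent experiments. These counts do not permit a subtraction as the microsome control does, so plot ExoS against internal bacteria per cell. Prefer a line with a strong band and little uptake, and repeat both measurements for any promising blocker.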